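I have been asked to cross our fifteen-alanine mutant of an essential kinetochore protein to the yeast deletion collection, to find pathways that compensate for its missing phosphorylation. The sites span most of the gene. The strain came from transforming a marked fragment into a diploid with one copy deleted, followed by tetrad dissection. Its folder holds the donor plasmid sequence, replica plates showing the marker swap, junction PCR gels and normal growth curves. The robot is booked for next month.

Every cross will inherit this one allele, so what do I know about it? The plasmid reads describe what went in, and the plates and gels show where the marker landed. Meanwhile, the diploid's other chromosome carried a wild-type gene that could have overwritten some alanines during integration. If it did, my screen could miss exactly the pathways we want. I have no reliable rate for such losses, so I must look.

First I will amplify the entire gene from the query haploid and from haploids of several independent transformants. I will read all fifteen codons, especially those near fragment ends or far from the marker. Mixed peaks would suggest an extra wild-type copy.

I also want four-spore tetrads with 2:2 marker segregation. If marked spores died, I will sequence their parent's integrated allele, which might be complete and lethal.

Should sites keep reverting, I will put the full allele and native promoter on a centromeric plasmid, recover deletion haploids carrying it, and resequence. The control query will then carry the wild-type gene on that vector. The screen waits for a verified strain.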